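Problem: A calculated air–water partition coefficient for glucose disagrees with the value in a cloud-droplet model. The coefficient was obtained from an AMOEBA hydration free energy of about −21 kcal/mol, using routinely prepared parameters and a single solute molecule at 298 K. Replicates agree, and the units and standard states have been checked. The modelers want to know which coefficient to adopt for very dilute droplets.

Inspect the hydroxyl oxygen quadrupoles first. The customary 0.6–0.7 multiplier suits small alcohols but weakens glucose's hydrogen bonds, costing roughly 5 kcal/mol and shifting the coefficient thousands of times.

If they are smaller than the original gas-phase values, divide all their components by the applied multiplier, leaving hydrogens alone. Rerun, then calculate the water-to-air concentration ratio as K = exp(−ΔG(hydration)/RT).

Report K as approximate, because glucose's low volatility makes the experimental reference uncertain too. Avoid carrying these parameters into drying droplets above about 0.5 mol/kg, as they worsen diffusion at high concentration.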